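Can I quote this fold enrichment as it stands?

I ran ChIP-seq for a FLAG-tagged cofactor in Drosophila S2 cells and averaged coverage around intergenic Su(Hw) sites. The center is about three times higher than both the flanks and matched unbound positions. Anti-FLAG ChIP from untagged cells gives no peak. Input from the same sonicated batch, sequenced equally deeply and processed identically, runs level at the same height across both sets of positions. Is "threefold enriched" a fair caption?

ChIP read counts depend on how much DNA each region contributes to the starting chromatin, as well as on what the antibody captures. That causes trouble when the chosen sites release DNA more readily than their surroundings, as accessible sites can. The input then has its own bump, sometimes two- to threefold, and the ChIP inherits it.

Your input, however, is level through the sites and equally high at the unbound positions. It comes from the same batch and has enough depth to reveal a bump of that size. Uneven starting material therefore does not explain your peak. Dividing by input would divide both curves by essentially the same constant and leave your comparison unchanged.

Go ahead with the ordinary average plot. Divide mean central coverage at the Su(Hw) sites by mean central coverage at the unbound positions, and report about threefold enrichment, stating the window you used. The untagged sample already supports attributing the signal to your cofactor. Just say in the caption that the value is an average across sites.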